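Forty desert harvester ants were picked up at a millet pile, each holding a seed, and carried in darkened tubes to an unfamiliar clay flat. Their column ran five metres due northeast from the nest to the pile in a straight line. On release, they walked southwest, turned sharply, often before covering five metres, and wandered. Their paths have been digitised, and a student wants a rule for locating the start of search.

Start from what produces the path. A displaced ant runs according to what it stored on the outward trip. If that trip had a bend, a sharp turn could be a switch to another leg, and the following headings would need testing. Here the column was straight, so route and nest share one homeward bearing, southwest, and there is no next leg. Leaving that bearing can reasonably be read as search, however early it happens. Use the conventional rule: mark each ant's first turn exceeding 60° and sustained for at least 20 cm, and report its distance from release.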